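Gradient centrifugation of a labelled, partly digested membrane complex is meant to help locate where a ligand binds. I read that a heavily labelled fragment can stay near the top, possibly loosened by detergent. Analysing only the main peak then exaggerates the other regions' shares.

Transwell assays count cells that cross a porous membrane by staining its underside. In long assays some drop into the well below, so a treatment that weakens attachment can seem to block migration. Both methods keep an unrepresentative portion.

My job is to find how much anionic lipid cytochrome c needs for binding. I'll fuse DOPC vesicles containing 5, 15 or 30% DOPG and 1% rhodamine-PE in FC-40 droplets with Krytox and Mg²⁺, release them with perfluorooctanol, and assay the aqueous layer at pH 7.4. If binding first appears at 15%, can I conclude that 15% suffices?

My aqueous layer corresponds to the peak or the stained membrane, and the oil to whatever nobody examined. Neither reading tells me which lipid goes missing. It happens that DOPC and dye are retained about a third as well as DOPG, probably through loss into the oil. My "15%" would be around 35%, so I'd understate the requirement.

I'll run pilots and their starting mixes by LC-MS with internal standards, normalising each lipid's final-to-initial ratio to DOPG's. Dividing target fractions by those retentions and rescaling suggests about 5.5% DOPG for a true 15%. That correction is untested, so I'll remeasure every finished composition and plot binding against those values.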